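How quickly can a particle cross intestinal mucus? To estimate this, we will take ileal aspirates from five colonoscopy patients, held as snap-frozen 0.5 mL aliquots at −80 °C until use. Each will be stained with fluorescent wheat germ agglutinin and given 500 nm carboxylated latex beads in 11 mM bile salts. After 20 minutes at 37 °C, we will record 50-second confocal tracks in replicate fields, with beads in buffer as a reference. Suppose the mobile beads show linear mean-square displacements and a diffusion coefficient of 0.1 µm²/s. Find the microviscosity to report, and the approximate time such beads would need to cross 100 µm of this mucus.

Linear mean-square displacements let me apply the Stokes–Einstein relation to the mobile beads, so viscosity equals kT/(6πaD). With a temperature of 310 K, a radius of 250 nm and D of 0.1 µm²/s, I get about 9 mPa·s. The same beads in water at 37 °C should diffuse at about 1.3 µm²/s.

What differs from the buffer reference besides viscosity? Beads can stick to mucus or become caged in it, and that does not cancel in a ratio. However, bile salts adsorb to the beads and reduce adhesion, and a coating a few nanometres thick changes their radius by only about one percent. Caged beads would show plateauing displacements. The calculation therefore holds for the mobile population, provided I report its fraction.

I also wonder whether preparation changes the mucus, since wheat germ agglutinin can cross-link mucins and freezing can disturb the network. Either would need to change the pores substantially to alter my estimate severalfold. I would not expect that from light staining and one thaw of small, snap-frozen aliquots.

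Finally, I am extrapolating in distance. In 50 seconds, a bead moves only about 3 µm along each axis, so the tracks cannot prove that open paths continue for 100 µm. Nothing in the linear curves suggests confinement, but the crossing time assumes that the same mobility holds throughout the layer.

I would report an apparent microviscosity of about 9 mPa·s, roughly 13 times that of water at 37 °C, for mobile 500 nm beads in these aspirates. Crossing is a one-dimensional problem, so the characteristic time is L²/(2D), which gives 50,000 seconds, or about 14 hours. That is a diffusion timescale for a static, uniform layer, with individual beads arriving considerably earlier or later.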